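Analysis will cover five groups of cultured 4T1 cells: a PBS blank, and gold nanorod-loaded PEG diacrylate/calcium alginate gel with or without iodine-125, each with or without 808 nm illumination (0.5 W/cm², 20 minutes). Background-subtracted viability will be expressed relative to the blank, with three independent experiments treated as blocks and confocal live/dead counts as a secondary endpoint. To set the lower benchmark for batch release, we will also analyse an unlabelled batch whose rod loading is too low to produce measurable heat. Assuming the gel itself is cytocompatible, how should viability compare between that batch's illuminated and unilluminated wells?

Without rod heating or iodine-125, any difference would have to come from the light alone. Cells, medium and these polymers absorb very weakly at 808 nm, and the photons carry too little energy to damage DNA directly. A few millimetres of medium absorbs under 1% of the beam, giving roughly one or two degrees of warming over 20 minutes, short of the sustained 42–43 °C at which heat killing begins. Laser exposure should therefore cause no appreciable death, and live/dead counts should show mostly live cells in both conditions. Illuminated and unilluminated wells should have the same viability within experimental scatter, both close to 100% of the PBS blank.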